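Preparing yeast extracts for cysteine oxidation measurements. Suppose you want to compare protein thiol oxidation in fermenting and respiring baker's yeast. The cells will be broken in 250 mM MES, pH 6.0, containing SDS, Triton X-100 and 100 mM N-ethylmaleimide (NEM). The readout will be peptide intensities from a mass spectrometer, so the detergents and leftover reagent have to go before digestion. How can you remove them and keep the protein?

Use SP3, in which ethanol drives protein onto carboxylate magnetic beads, and start at pH 6.0. Albumin and mouse cell lysate bind well from this buffer, the lysate even with 100 mM NEM, so neutralizing mammalian samples is wasted work. Because yeast is nonmammalian, run one aliquot before committing the batch.

After shearing the DNA and blocking, mix 200 µg of protein in 200 µl with 40 µl of beads at 50 µg/µl. Add 400 µl of absolute ethanol, mix and collect the beads on a magnet. Dry a portion of the supernatant and run it on a gel beside 10%, 20% and 100% of the equivalent input in matching buffer. Final peptide yield cannot replace this gel, since it also reflects washing, digestion and elution losses.

If the supernatant lane is clearly stronger than the 20% lane, first try bringing another blocked aliquot to pH 7–8, then check ethanol fraction, bead amount and DNA shearing. If it is similar or fainter, bind all the extracts at pH 6.0 and wash twice with 80% ethanol.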